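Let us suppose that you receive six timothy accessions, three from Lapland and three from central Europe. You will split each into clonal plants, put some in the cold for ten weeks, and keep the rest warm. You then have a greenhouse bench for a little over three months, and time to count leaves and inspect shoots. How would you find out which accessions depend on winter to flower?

Record heading, in chilled and unchilled plants growing side by side. That choice matters more than any other. Those of you trained on wheat will want to look for fewer leaves after cold, but most of these clones will give you nearly the same total either way. They will do so even if chilling cuts the wait for heads almost in half, or if they never head without it.

Now, the lamps. Give sixteen hours, and say so when you report. With twelve, even your chilled plants will not flower. With twenty, you can miss a requirement: the northern line BOR N needs cold at sixteen hours yet heads without it at twenty.

Watch for about a hundred days, writing down dates and listing the plants that never head. Your unchilled Lapland plants may well produce stems with no heads, and those do not count. Then repeat the trial, because runs can differ sharply.

Where cold merely brings heads sooner or in greater numbers, write facultative. Where only the chilled plants head, write cold-requiring.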